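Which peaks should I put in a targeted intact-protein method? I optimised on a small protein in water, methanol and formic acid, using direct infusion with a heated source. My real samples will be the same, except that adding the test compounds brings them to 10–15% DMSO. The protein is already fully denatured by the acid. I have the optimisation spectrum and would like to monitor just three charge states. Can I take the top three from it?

Your samples contain 10–15% DMSO, and your optimisation solution had none. That much can lower charge even in acid-denatured protein, by around two or three at 15%. Low volatility is no promise of supercharging. For a first guess, centre on 0.85–0.9 times your present average charge. Experience differs across labs, so verify it by acquiring the entire envelope at each DMSO level you will use, with your final source settings. Keep the three consecutive states giving the highest total, including the tallest, and convert them with m/z = M/z + 1.007.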